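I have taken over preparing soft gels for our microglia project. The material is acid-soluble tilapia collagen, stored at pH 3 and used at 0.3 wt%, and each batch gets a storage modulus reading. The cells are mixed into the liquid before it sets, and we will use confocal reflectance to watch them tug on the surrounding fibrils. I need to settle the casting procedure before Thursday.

Hastily choosing a clear, chemically set gel would cost me both the cells and the fibrils. Skipping neutralization and using 22–100 mM EDC at an NHS:EDC ratio of 0.1 makes sense when crosslinks must set the stiffness and cells arrive after washing. My cells go in before gelation, and fibrils are what we image. I will therefore neutralize on ice as usual, bring the salt to physiological strength, add the cells, and warm the mixture to set. Some cloudiness is expected. I will check modulus and stability at our culture temperature.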